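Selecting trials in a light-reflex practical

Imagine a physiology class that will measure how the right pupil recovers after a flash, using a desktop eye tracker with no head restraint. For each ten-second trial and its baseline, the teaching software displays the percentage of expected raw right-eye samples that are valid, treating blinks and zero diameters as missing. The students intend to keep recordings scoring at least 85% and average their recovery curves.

A quality score overstates pupil data when missing stretches count as successful tracking. BeGaze's tracking ratio does this in head-free SMI RED250 recordings, where long gaps are labeled as blinks and escape the tally of losses.

The classroom score, however, comes from the analyzed eye's raw samples and subtracts both blinks and zeros. Every gap lowers it, so it measures coverage directly, and 85% means 8.5 seconds of pupil data in a trial. The students should apply their cutoff, remove blinks in the normal way and average the curves.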